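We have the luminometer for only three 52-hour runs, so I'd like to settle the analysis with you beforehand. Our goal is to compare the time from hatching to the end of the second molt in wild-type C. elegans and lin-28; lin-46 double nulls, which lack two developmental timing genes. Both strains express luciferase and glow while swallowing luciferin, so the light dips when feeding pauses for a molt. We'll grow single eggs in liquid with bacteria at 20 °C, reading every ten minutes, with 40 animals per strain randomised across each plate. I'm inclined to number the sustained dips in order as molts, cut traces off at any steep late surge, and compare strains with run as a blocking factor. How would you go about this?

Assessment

Light output reports luciferin intake, so hatching appears as a sharp rise once the larva leaves its shell and feeds, and each molt appears as a trough followed by recovery. The required interval runs from that first rise to the second recovery. It depends on the second sustained dip being the second molt in both strains.

The genotype is the obvious reason to question this. Loss of lin-28 alone skips second-stage cell fates and can end molting early, but loss of lin-46 largely suppresses those defects, and double nulls generally complete four molts. Even a skipped cell fate programme would not alter which molt comes second. Feeding stops during lethargus for well over an hour, spanning many readings, so brief pauses are unlikely to be miscounted.

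Truncation could bias the comparison if it removed animals before the endpoint. A steep late surge, whether from rupture or hatching progeny, would be expected around the final molt or in adulthood. The second molt ends roughly 25 hours after hatching at 20 °C, well before either event, so the cut should leave the measured interval intact. Run length is also sufficient. Allowing about 12 hours for an egg to hatch puts the endpoint near hour 37, leaving some 15 hours for slower animals.

Ten-minute sampling adds only a few minutes of error to each interval, which becomes negligible across 40 animals. Differences in brightness between strains matter little because the transitions are timed within each trace. Randomisation spreads temperature and food gradients over both genotypes, and blocking by run absorbs shifts between days.

The proposed analysis is very likely to give a valid comparison, so go ahead as planned. Number the sustained dips in order, cut off any late surge, and compare the time from hatching to the end of the second dip with run as a blocking factor, reporting the strain difference and its confidence interval.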